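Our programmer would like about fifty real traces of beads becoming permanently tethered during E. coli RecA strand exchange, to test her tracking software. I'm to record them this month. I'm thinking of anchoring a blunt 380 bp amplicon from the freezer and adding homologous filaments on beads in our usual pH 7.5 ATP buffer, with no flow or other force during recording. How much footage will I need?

With that amplicon I could film for days and have little to give her. Short blunt targets manage about a third of the tailed yield at pH 6.5, and the word from the bench is that they give barely anything at 7.5. She only needs capture events, so I'm free to change the ends. I'll anneal a shorter outgoing strand to the anchor's center, leaving 35–40 bases at either end that can pair with the invading strand, and gel-purify it. Roughly 10–20% of encounters should then stick, so I'll film 250–500 encounters.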